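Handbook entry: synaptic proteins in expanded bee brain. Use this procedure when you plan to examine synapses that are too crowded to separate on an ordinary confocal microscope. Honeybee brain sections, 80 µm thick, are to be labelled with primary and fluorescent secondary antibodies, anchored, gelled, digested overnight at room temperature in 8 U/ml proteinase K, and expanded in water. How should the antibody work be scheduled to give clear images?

Most people stain once, assuming digestion leaves nothing to bind. However, expanded specimens are generally dimmer, and anecdotal evidence suggests that restaining helps.

1. Keep the initial staining, since staining only after digestion is unproven.
2. Between digestion and expansion, repeat both antibody incubations at their original concentrations and durations to recover signal.
3. Because this takes days, first compare restained and once-stained gels from one brain at matched settings and depth, correcting for expansion. Include a no-primary control to expose nonspecific binding.
4. Adopt the second round if specific signal rises, and otherwise skip it.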